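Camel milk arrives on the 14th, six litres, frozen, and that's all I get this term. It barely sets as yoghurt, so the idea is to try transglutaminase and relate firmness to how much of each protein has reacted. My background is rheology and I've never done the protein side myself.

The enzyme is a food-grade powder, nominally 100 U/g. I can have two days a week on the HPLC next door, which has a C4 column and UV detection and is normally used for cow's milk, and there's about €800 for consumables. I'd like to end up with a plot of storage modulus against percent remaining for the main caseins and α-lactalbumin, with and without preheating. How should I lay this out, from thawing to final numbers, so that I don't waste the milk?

I'd spend one litre on method development, three on the experiment and keep two in reserve. Ask for it frozen in 500 mL bottles. Otherwise, thaw once at 4 °C, pool, skim and refreeze in portions so everything shares one history. Measure total protein, and practise on cow's milk before the 14th.

Use 0, 1, 3 and 10 U/g protein, with and without preheating at 90 °C for 5 minutes, on three separate days. That makes 24 portions of 100 mL. At 3% protein, the doses are 0, 30, 90 and 300 mg of powder, which should be free of caseinate. Incubate for two hours at 40 °C, then acidify in the rheometer at 1 Hz and 0.5% strain. Start with 1.5% glucono-δ-lactone, track pH in parallel and compare G′ at pH 4.6. Use starter instead if realism matters more than repeatability.

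Skip the heat stop, which would spoil your unheated comparison. Instead, weigh out small aliquots before gelation and dissolve them when you read G′, using four volumes of buffered 6 M guanidine hydrochloride with 20 mM DTT.

Start with the neighbours' gradient at 214 nm, but reassign the peaks. Camel milk has no β-lactoglobulin and little κ-casein, so follow αs1-casein, β-casein and α-lactalbumin. Compare acid casein and pH 4.6 whey with published camel profiles, ideally confirming by mass spectrometry.

Run your highest dose in the pilot, because cross-linked protein may elute under the remaining peaks and hide their loss. In cow's milk, whey peaks can even grow as the monomers disappear. Camel milk may differ, but don't take a steady α-lactalbumin peak as proof that it hasn't reacted. Check against reducing SDS-PAGE, using aliquots without guanidine, and fall back on calibrated densitometry if the two disagree or the peaks won't integrate cleanly. Acid whey gives a further check on α-lactalbumin, but only in unheated milk.

Percent remaining is the dilution-corrected area relative to the matching no-enzyme control, so you need no camel standards. Plot one panel per protein, with separate symbols for preheating. Allow roughly €350 for HPLC supplies, €200 for gels and €250 for peak identification.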